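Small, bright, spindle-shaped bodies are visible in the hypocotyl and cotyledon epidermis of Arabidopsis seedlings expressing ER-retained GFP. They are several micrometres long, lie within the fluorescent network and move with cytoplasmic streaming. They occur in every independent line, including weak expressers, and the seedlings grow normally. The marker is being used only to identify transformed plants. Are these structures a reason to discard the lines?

No, keep the lines. These are almost certainly ER bodies, also called fusiform bodies, which are normal ER compartments in Arabidopsis and its relatives. They are abundant in the epidermis of seedling cotyledons, hypocotyls and roots, and contain large amounts of beta-glucosidases, notably PYK10, involved in defence. GFP retained in the ER lumen fills them too, and they look bright because they are much thicker than the surrounding tubules.

Their shape, size, position and movement all fit. Their presence in every independent line, including weak expressers, argues against aggregation from overexpression or an insertion effect, and they also occur in untransformed plants. You need no extra controls for a marker used only to identify transformants.

Choose lines on the usual grounds: easily scored fluorescence, roughly 3:1 segregation in the T2 for a single locus, and suitable expression of the gene you actually care about. Expect far fewer ER bodies in most cells of mature rosette leaves, although wounding or jasmonate can induce them, so their disappearance with age does not mean that the marker has been silenced.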